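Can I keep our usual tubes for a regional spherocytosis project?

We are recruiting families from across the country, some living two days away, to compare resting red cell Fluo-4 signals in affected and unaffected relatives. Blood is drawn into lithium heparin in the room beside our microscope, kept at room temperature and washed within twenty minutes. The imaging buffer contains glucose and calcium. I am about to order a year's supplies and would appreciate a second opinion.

Yes, order the heparin tubes.

Tube choice becomes a concern when blood spends a day or more in transit. Warm cells in heparin or EDTA run short of fuel and grow leaky, which inflates their signal once they enter calcium-containing buffer. For such journeys, citrate-phosphate-dextrose-adenine (CPDA) at 4°C is preferable because it protects energy stores and membranes. Laboratories have had mixed results with shipping, so anyone relying on it should check stored aliquots against fresh ones.

In your project, the families do the traveling. Their blood waits only twenty minutes, which is far too short to exhaust its glucose. Fresh cells give similar resting signals from heparin, EDTA and CPDA, so switching would gain you nothing.

Draw affected and unaffected relatives the same way, wash promptly, and keep loading time, equilibration time and microscope settings constant. Look for hemolysis as you normally would, since fragile cells lost during washing may be the interesting ones. Then compare the groups, reporting relative fluorescence rather than calcium concentrations.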